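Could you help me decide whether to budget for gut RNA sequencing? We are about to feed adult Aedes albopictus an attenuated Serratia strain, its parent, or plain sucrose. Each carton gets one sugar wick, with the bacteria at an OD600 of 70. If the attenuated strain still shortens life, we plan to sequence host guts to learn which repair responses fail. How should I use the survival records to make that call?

Base the decision on cartons that also have drinking water. With one wick, you could end up paying to sequence thirsty mosquitoes. Lack of clean water can remove well over a week of life with an attenuated strain, versus a few days with its parent. Your controls will not warn you, since plain sucrose keeps them watered.

Give all three treatments a separate sterile water wick, refreshed daily, with no clean sugar beside the bacteria. Keep matched one-wick cartons from the same cohort. The evidence is slim and comes from Aedes aegypti, so you need that comparison.

Plate about six guts per group from spare cartons at 24 to 48 hours, aiming for at least four positives if exposed and none in controls. Count again later. Work out how many days water adds to each median, and test the strain-by-water interaction, allowing for carton and cohort.

Go ahead with sequencing if the attenuated strain still shortens life with water present. If the excess disappears at similar gut loads, suspect water stress and rethink the question. If loads drop too, investigate intake and clearance first.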